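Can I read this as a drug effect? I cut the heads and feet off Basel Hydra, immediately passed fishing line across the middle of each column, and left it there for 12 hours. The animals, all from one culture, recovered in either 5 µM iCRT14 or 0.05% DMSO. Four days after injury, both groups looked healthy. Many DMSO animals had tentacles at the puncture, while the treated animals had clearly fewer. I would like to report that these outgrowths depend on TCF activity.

Best answer: Yes, the ordinary reading is right. Compare ectopic tentacles per animal between drug and vehicle, keep the zeros in, and report the difference with its uncertainty.

A shortage of outgrowths misleads when the animals could not have made them anyway. That happens with AEP, which turns on Wnt genes after impalement but forms essentially no ectopic heads. It also happens when an existing organizer remains, or when a regenerating oral end suppresses an aboral wound after lengthwise threading.

You used Basel, a responsive strain, and made a transverse wound after removing both ends. Your vehicle animals also show that this culture responds in your hands. You therefore have no reason to change stocks or add a second amputation, and background cannot explain a difference between groups drawn from one culture.

Plot each animal's count and use your usual test for count data. State the strain in your methods, and write that iCRT14 reduced ectopic tentacle formation, which supports a role for TCF in the response.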